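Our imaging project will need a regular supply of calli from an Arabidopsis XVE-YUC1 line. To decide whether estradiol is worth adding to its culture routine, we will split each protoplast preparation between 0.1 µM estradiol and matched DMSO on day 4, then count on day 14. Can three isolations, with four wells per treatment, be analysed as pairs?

An uninduced control gave me pause, since a nominally silent gene can retain enough expression to act. Leaky YUC1 can raise callus formation by itself, hiding the gene's contribution from a comparison with vehicle. But that error requires the control to stand for no gene activity, and yours doesn't. You will grow this line either way, and are asking only what adding estradiol buys. The DMSO wells represent your real alternative, leak included.

Keep the design and pair by isolation. Calculate calli per protoplast plated, average the four wells in each treatment, and report the three induced-minus-vehicle differences with their mean and confidence interval.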